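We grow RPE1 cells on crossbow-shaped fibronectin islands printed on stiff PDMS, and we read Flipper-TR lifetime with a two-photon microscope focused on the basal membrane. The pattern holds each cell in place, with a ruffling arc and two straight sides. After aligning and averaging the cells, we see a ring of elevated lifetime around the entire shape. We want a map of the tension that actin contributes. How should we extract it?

Make a second average map from cells on identical crossbows, treated with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and subtract it from the first.

Reading the ring directly would credit actin with an adhesion effect. On PDMS, as on glass, attached membrane has a shorter lifetime than free membrane, by roughly a quarter of a nanosecond. Your two-photon focus has depth, so it includes upturned free membrane at the perimeter. That yields a 1–2 µm ring even around motionless cells. Verify the offset by segmenting the top membrane about 3 µm up.

For the arc and sides separately, calculate Δτ(d) = τ_untreated(d) − τ_arrested(d), going at least 10 µm inward where possible. The ring ends where the arrested curve levels out. Compare slopes and absolute lifetimes past that point.

A long, nearly linear descent indicates actin-driven tension, which a ruffling arc can maintain without advancing. Quiet sides should show little beyond the ring, though that is an inference your maps can test.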